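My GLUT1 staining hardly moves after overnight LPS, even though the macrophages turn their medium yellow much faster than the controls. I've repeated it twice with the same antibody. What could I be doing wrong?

My first suspect is the antibody or staining method, since yellow medium fits the expected rise in glycolysis after LPS. I'd check these in order:

1. The antibody may not reach its epitope. Many GLUT1 antibodies recognize the cytoplasmic C-terminus, so check the datasheet and, if yours does, fix and permeabilize.
2. The signal may be mostly background. Macrophages are autofluorescent and bind antibodies through Fc receptors, and some surface GLUT1 antibodies have questionable specificity. Use Fc block, titrate, and run unstained controls for both conditions.
3. You may be measuring the wrong pool. Permeabilized staining reports total GLUT1 and can miss movement to the membrane, which microscopy or a GLUT1-binding RBD reagent can reveal.
4. GLUT1 may really change little. Glycolysis can rise through hexokinase, PFKFB3 or other transporters, so your staining could be correct.

The quickest way to separate these is to repeat the stimulation and compare intact and permeabilized staining, with a parallel western blot using a knockout-validated antibody. Don't boil the lysate, because GLUT1 aggregates. Include cells treated overnight with 100 µM cobalt chloride as a positive control.

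If the blot rises but staining doesn't, change the staining or clone. If only the positive control rises, believe your result. Either way, save the supernatants, because lactate and glucose measurements normalized to cell number will confirm the glycolytic shift directly.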